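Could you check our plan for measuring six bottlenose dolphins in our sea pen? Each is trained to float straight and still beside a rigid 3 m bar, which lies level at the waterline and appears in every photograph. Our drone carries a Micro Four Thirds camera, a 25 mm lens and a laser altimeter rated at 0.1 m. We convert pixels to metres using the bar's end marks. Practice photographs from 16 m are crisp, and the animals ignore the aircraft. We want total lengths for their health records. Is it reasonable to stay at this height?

Your scale comes from a bar floating at the same level as the dolphin, so the altimeter reading never enters the calculation. Stay at 16 m.

Low flights cost precision when lengths are scaled from laser height. Tilt and bad returns over water can make that height uncertain by 0.3–0.4 m, about 2% of 16 m, which would be a reason to climb to 40–50 m. In your photographs, any change in height enlarges or shrinks bar and dolphin together and cancels out. Climbing would only cost you pixels.

1. Calibrate the lens and correct its distortion.
2. Point the camera straight down, with the dolphin and bar parallel and close together near the centre of the frame.
3. Keep frames showing a straight body, the rostrum tip, the fluke notch and both end marks.
4. Calculate length as 3 m × dolphin pixels / bar pixels, having checked the spacing of the marks with a tape.
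5. Repeat over several hovers, and record each animal's mean and standard deviation.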